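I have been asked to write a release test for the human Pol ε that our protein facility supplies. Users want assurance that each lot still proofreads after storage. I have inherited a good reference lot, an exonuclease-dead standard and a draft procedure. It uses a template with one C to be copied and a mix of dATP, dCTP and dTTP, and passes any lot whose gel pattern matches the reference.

The lone C is what catches my eye. At 200 µM dNTPs, intact Pol ε gets past that base roughly as well as enzyme with no exonuclease, mainly by putting in A. The draft could pass a lot that had lost proofreading entirely.

I will build the test around a single A and leave out dTTP, with single-G and single-T templates as alternatives. The other three nucleotides go in at 200 µM each, since near-physiological amounts could make good and bad lots indistinguishable. After matching lots by synthesis with all four dNTPs, I will use a 500-fold excess of primer-template so that stalled strands seldom get a second chance.

I need four samples, a minute apart, at 37 °C. My score is 100 × full-length / (full-length + stalled), averaged only if it holds steady as products accumulate and plenty of primer is left. An upward drift means cutting enzyme or time.

Support for this base preference is narrow and findings elsewhere are mixed. I will set acceptance limits only after seeing my two standards separate reproducibly.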